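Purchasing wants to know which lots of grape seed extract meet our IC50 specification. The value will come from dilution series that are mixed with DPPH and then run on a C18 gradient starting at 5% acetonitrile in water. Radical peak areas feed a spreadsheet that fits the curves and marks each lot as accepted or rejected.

Fitting areas obtained with dilute DPPH can pass weak lots, because the aqueous gradient also consumes radical, exaggerating inhibition and lowering IC50.

1. First inject 0.5–3 mM DPPH without extract under identical conditions, since losses differ between systems.
2. Find where the radical/DPPH-H area ratio (517 and 330 nm, respectively) stops climbing with the detector unsaturated. Work above that point, provisionally at 2.5 mM, to keep the loss proportionally small.
3. Convert areas to concentrations before fitting, to remove residual bias.
4. Set the specification at that same DPPH level, because IC50 depends on it.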